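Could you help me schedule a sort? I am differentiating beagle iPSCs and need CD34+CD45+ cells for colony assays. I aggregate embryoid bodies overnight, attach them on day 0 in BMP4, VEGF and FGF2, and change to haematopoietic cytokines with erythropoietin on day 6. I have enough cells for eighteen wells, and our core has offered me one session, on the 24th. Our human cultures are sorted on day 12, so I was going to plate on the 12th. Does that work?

Plate later, so that the 24th falls around day 7. In this dog system, CD34+CD45+ cells are most evident on days 6–7 and can be gone by day 9. Day 12 would probably give you plenty of floating cells but almost nothing in your gate.

1. Plate six wells each on the 16th, 17th and 18th, aggregating the day before. These reach days 8, 7 and 6 for your session.
2. Look for the first round cells, since the best harvest should come about a day afterwards. Progenitors are already emerging when the cytokines go in.
3. As precautions, retain floating cells at the medium change and pool them at harvest with the gently dissociated adherent layer.
4. Keep the three ages separate and sort live, single, double-positive cells.
5. Score methylcellulose colonies after 14 days, expecting mostly small, primitive-type erythroid ones.

This timing rests on one protocol and apparently one line. If you can use an analyser beforehand, stain spare wells daily on days 5–9 to confirm it.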